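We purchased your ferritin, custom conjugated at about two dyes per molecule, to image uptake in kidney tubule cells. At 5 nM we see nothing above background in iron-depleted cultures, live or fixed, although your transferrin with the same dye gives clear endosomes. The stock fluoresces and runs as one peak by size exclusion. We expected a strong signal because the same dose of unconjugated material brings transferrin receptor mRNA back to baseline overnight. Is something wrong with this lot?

The lot is probably fine, and the likeliest problem is too little dye to see. An iron-loaded ferritin can deliver a thousand or more iron atoms, against transferrin's two, so cells could correct their mRNA overnight while taking up very few fluorophores. Transferrin is also usually imaged at around 300 nM, 60 times your dose.

1. Try 50 and 200 nM for one and four hours, including a well with 20- to 50-fold excess unlabeled ferritin at the lower dose. Puncta that disappear with competition confirm that sensitivity was the problem. Keep an untreated well too, since tubule cells autofluoresce strongly, especially in green.
2. If the signal is still weak, add 100 µM leupeptin during uptake. Ferritin is digested in lysosomes, and some dyes then escape. With fluorescein, acid quenching also reduces the live signal.
3. To test the lot directly, repeat your overnight mRNA assay with 5 nM conjugate beside the unconjugated material. Use transferrin-free medium and include a protein-free filtrate of each stock to check for rescue by free iron. Equal responses, with none from the filtrates, mean it delivers iron normally. A weaker response suggests altered binding or iron content, so please send us that comparison and the lot number.

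If you need to stay at 5 nM, try overnight accumulation read by flow cytometry, or an anti-dye antibody with tyramide amplification. For live imaging, a conjugate with roughly 10 to 15 far-red dyes per cage should be considerably brighter, though the iron core can quench some fluorescence. Heavier labeling may hinder binding, so check it in the mRNA assay too.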